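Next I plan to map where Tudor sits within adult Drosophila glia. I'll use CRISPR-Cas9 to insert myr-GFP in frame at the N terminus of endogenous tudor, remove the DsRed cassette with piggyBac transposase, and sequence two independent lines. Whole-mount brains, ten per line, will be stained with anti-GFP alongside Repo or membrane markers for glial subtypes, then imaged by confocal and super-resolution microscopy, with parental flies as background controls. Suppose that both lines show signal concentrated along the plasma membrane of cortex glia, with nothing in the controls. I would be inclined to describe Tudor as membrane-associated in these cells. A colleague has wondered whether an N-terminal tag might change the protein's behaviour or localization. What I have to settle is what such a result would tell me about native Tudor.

Many proteins tolerate an N-terminal GFP, but this tag is myr-GFP. Its myristoylation sequence is a membrane-targeting signal, and placing it at the N terminus is exactly what allows it to be lipidated. The fusion should therefore be drawn to membranes wherever Tudor normally resides. Native Tudor is known from cytoplasmic granules in the germline, so I have no independent reason to expect it at the plasma membrane.

My controls cannot separate these possibilities. Both lines carry the same anchor, parental flies test only background staining, and super-resolution would just locate the redirected protein more precisely. Cortex glia also have such thin processes that cytoplasm can resemble membrane.

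I should remake the knock-in with plain GFP or a small epitope, check that it functions, and compare it with anti-Tudor staining in untagged flies, validated by knockdown.

The planned result would support expression of tudor in cortex glia, but it would not tell me where native Tudor sits within them, and I could not call it membrane-associated.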